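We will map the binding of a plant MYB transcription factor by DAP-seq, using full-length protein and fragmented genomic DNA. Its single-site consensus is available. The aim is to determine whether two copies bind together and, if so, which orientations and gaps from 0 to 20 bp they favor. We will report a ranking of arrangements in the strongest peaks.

When plant MYBs pair facing outward, 0–1 bp apart, one half-site can prefer entirely different bases from the monomer, as established for AtMYB2 in vitro. Counting consensus pairs could therefore miss our commonest dimer site. We will count them for wide gaps, but learn full-length matrices for tight gaps by high-throughput SELEX, forcing neither half to match the monomer. Enrichment will be hits in real peaks divided by hits in shuffled peaks, at p = 0.00001. We will change any altered half's informative bases and rescan, expecting severalfold fewer matches if it matters. Until those matrices exist, unenriched tight arrangements will be reported as unresolved.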